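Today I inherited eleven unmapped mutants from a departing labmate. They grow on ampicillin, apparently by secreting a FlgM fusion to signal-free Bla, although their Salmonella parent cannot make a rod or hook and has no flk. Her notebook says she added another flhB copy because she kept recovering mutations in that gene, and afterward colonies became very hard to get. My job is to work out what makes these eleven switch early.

First I need to know whether they switch at all. Blocking the frequent class leaves room for secY (prl) mutants, whose Sec channel takes the fusion just as it is. They could be half my collection, and searching flagellar regulators would never find them.

I'll transduce a fliP deletion into each and sequence secY wherever resistance holds. Wherever it collapses, I'll check the original's fliQ, followed by fliP and fliR. A faulty pore probably gives FliK extra time to act on FlhB, so even a requirement for FliK won't mean anything was assembled.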